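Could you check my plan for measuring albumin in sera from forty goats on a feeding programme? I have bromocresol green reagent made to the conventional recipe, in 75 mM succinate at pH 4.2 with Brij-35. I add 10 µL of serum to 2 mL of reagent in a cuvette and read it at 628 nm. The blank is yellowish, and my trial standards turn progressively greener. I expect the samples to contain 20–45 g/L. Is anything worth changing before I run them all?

Keep your recipe. Conventional acidity can cost sensitivity when bromocresol green and buffer are dried on filter paper, where the wetted spot need not have the stock buffer's pH. For that format, I would start near pH 5 and tune the buffer strength. Your reaction takes place in 2 mL of liquid, with buffer far in excess of dye and serum diluted about two hundredfold. Those are the conditions the recipe was designed for, and raising the pH would increase the blank absorbance.

1. Bring the reagent to room temperature and confirm pH 4.2 with a calibrated meter. Let the spectrophotometer warm up.

2. Prepare albumin standards at 10, 20, 30, 40 and 50 g/L in saline. Use goat albumin if available, since dye binding differs between species. Otherwise, report which albumin you used.

3. Zero the instrument at 628 nm with 10 µL of saline in 2 mL of reagent.

4. Add 10 µL of each standard to 2 mL of reagent in triplicate. Mix without foaming and read at 30 seconds. Keep that interval constant, because some globulins react slowly and inflate later readings.

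5. Fit absorbance against concentration and inspect the residuals. Use only the range that is linear.

6. Measure the sera in duplicate with the same volumes and timing. Calculate concentration as (absorbance − intercept) / slope. Dilute any sample above the range in saline, repeat it, and multiply by the dilution factor.

7. For cloudy or haemolysed sera, subtract a sample blank made in buffer without dye and read against that buffer alone.

8. Include a control serum at the beginning and end of each batch. If it falls outside its assigned limits, find the fault and repeat the batch. Otherwise, report the duplicate means in g/L.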